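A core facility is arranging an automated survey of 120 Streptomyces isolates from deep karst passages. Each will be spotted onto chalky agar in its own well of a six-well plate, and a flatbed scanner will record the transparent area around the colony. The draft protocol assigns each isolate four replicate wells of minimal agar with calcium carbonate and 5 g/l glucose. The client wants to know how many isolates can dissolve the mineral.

**1. What could these four replicates fail to reveal?**

They could miss most of the dissolvers. On minimal medium, glucose can stop cave Streptomyces from clearing carbonate, for reasons still unknown. Four healthy colonies may then give four matching blanks, and no scanner can measure a halo that never formed. Sugar can promote clearing on dilute nutrient agar, probably by supplying acid that offsets ammonia, but that benefit cannot be assumed on another base. The evidence for this reversal is narrow, so the layout should test the sugar effect directly.

**2. How should the wells be reassigned and run?**

The essential change is to leave the sugar out of two of each isolate's four wells.

- Fill those two with agar containing, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar.
- Fill the other two with the same mixture plus 5 g/l glucose. Keep the carbonate suspended while dispensing, and use equal volumes.
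- If capacity remains, add wells of 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. The sugar-free nutrient wells are the most expendable.
- Inoculate every isolate onto every formulation, reserving sterile wells of each.
- Incubate at 28°C for four weeks without letting the agar dry. Scan against the sterile wells, and log growth separately from transparency.

**3. What should the client receive?**

Give the positive fraction for each formulation and the fraction positive on any, labelling the latter a lower bound. Include the number clearing only without glucose and the number clearing only with it, since their difference shows which way sugar acts in this collection. Name asparagine as the nitrogen source, because ammonium salts can cause acidification during growth. List the remaining isolates as having no detectable dissolution on the specified media, and explain that clearing in a well does not establish dissolution underground.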